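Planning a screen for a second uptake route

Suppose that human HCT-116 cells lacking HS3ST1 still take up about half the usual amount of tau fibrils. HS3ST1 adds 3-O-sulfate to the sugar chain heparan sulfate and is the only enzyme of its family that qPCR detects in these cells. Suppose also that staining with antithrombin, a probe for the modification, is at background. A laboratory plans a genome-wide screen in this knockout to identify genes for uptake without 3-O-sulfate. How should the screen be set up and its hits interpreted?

The screen needs a different premise. In HCT-116 cells, deleting HS3ST1 abolishes antithrombin staining but leaves most of the 3-O-sulfated heparan sulfate that mass spectrometry measures. Whether this remainder supports uptake is unsettled, so a hit could be filed under the wrong mechanism.

Characterize the starting line by liquid chromatography-tandem mass spectrometry (LC-MS/MS). Purify heparan sulfate from wild-type cells, knockout cells and a medium-only blank, including a recovery standard. Digest it with heparinases I and II, label the fragments with 2-aminoacridone, and quantify several 3-O-sulfated tetrasaccharides against carbon-13-labeled standards. Several are needed because only one measured structure is depleted in this knockout.

A positive blank calls for tracing the source and repeating. If structures persist and the blank is clean, report only the losses you measured. If they occur only in wild type and recovery is good, report depletion of that panel.

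The screen can proceed without this measurement, provided its aim is narrowed. Describe it as a search for genes supporting uptake without HS3ST1 products, and keep heparan sulfate biosynthesis genes among the candidates.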